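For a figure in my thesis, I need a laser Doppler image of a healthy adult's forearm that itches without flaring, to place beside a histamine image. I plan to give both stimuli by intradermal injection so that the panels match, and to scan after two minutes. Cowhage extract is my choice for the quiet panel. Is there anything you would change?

I would change the cowhage, because both panels would show flare. It stays within about 1 cm² on spicules, but injected extract raises perfusion over an area around ten times greater. For matched injections, give 50 µL of 8.9 mg/mL β-alanine intracutaneously, in sterile synthetic interstitial fluid at pH 7.4. BAM8-22 at 0.04 mg/mL is an alternative. Each makes roughly four of five people itch without widespread flare, often with slight pain. Add a vehicle site, and choose a β-alanine image whose ratings confirm itch and whose perfusion stays local.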